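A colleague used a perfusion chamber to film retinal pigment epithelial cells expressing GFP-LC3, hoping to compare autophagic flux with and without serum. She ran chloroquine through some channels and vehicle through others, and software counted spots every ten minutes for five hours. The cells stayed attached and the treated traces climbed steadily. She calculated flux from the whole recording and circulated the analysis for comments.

The analysis needs evidence for how much of the film is usable. Chloroquine can drive LC3 onto membranes other than autophagosomes, so a steady climb in attached cells can overstate flux.

She should repeat the recording with a matched line unable to form autophagosomes, such as a validated FIP200 knockout, carrying the same reporter. For each frame, line and medium, she should subtract mean vehicle counts from mean drug counts, checking lysosomal inhibition in parallel.

Acceptable endpoints begin when lysosomes are impaired and the wild-type difference is consistently positive across runs. They end when the knockout's difference leaves zero, or earlier with saturation or cell damage. Later frames should be excluded even if inhibition is still developing.

She should recalculate relative flux at one endpoint acceptable in both media, confirming that the confidence interval for the knockout's difference there excludes a shift that would alter the serum comparison. If the knockout responds as early as wild type, trimming cannot rescue the film, and she needs a different dose or inhibitor.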